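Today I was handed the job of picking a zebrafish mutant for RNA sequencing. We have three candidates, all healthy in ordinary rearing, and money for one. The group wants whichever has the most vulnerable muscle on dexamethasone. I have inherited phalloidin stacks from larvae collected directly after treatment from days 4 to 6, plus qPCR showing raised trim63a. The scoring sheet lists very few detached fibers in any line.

A quick ranking from this sheet would spend our budget on a few chance tears, or wrongly dismiss all three lines. The atrophy program is on, but these fish were mostly sitting still. Their fibers could be weak without ever having been pulled loose.

I need fresh clutches, with wild-type siblings, in drug and vehicle. On day 6 I will give half of each group sixty minutes at 39 °C and leave the remainder at 28.5 °C. They must be able to swim, so tricaine waits until the end, followed at once by fixative. I will watch for lazy swimmers, which could pass as resistant, and have someone code the samples before I count.

I have little evidence that this exact exposure suits our stocks. A practice run should leave dosed wild types slightly damaged and undosed ones essentially whole.

Then I will nominate the line with the clearest drug-dependent excess over its siblings. My recommendation will say "detaches more readily under heat challenge," since I cannot separate exertion from thermal stress.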